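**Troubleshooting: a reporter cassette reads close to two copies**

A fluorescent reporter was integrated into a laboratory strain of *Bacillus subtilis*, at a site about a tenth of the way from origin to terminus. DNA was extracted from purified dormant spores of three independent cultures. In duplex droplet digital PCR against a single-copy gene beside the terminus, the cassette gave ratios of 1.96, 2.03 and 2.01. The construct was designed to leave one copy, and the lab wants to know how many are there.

**Likely cause.** The strain carries two copies of the cassette.

**What to rule out.** In replicating bacteria, loci near the origin outnumber those near the terminus. Even with a doubling time of days, one copy can read around one and a half against a distant reference. Such samples call for a reference within about 10 kb of the insert and a wild-type measurement of the bias.

This DNA, however, came from purified dormant spores. A *B. subtilis* spore contains a completed chromosome, so origin and terminus are equally abundant. The existing reference is suitable, and the ratio can be read directly.

**Steps**

1. Check that each well has enough accepted droplets, that positive and negative clusters separate clearly, and that plenty of negative droplets remain.
2. Confirm that the no-template control is clean and that parental DNA gives a reference signal without a cassette signal.
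3. For each channel, calculate λ = −ln(negative droplets/total droplets).
4. Divide the cassette λ by the reference λ for each culture, and report the mean and scatter. These ratios average 2.0 and need no positional correction.
5. If the DNA was not digested, repeat with a restriction enzyme that separates possible tandem copies without cutting either amplicon. Linked copies share a droplet and can be undercounted.
6. Test for vector backbone. A positive result suggests that the plasmid was retained or integrated along with the cassette.
7. Run PCR across the whole locus with primers outside the homology arms, or sequence the strain. A locus of the expected size would point to an additional copy elsewhere.

**Resolution.** Record the strain as carrying two copies, provided the checks agree. If the experiment requires exactly one, screen other transformants with the same assay and the same spore preparation.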